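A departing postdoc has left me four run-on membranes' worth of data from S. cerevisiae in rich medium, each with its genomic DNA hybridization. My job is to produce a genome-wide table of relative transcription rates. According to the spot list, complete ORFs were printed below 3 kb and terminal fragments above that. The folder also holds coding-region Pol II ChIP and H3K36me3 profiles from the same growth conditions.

The routine would be to divide by DNA and level the step at 3 kb, but that passes off the remaining downward slope as biology. ChIP falls only slightly with length. The extra fall in run-on would push my short genes too far up the table.

So, once I have normalized and averaged the DNA ratios, I need both assays on one scale: log2, then z-scores across the genes they share. I'll keep the run-on log2 mean and SD.

Next come four lowess fits against ORF length, one per assay per probe type, initially at a 20% span. Within each type, the run-on fit minus the ChIP fit is my bias. Each table entry becomes 2^[(run-on z − bias) × SD + mean]. I won't divide by individual ChIP values, since those count idle polymerases too.

If the fits already match, I can leave things alone. Otherwise, I want the finished trend to follow ChIP across the boundary. I'm assuming that trend is real, and the correction's own benefit hasn't been isolated, so I'll compare Spearman correlations with H3K36me3 before and after.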